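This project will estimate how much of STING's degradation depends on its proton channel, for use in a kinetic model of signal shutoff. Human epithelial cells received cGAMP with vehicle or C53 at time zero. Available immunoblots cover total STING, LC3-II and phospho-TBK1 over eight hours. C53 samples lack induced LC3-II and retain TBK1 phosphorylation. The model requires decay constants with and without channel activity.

The existing C53 series will not supply the channel-blocked constant. Co-treatment can arrest STING before the Golgi, in puncta that continue activating TBK1. Since both lipidation and lysosomal degradation depend on onward transport, that constant could misattribute a delivery defect to the channel. Because published experience with this arrest is mixed, we will test for it in our line.

A new series will receive C53 at peak Golgi occupancy, before LC3 puncta form. Occupancy is GM130-overlapping STING intensity divided by total STING intensity per cell, measured 0, 30, 60, 90 and 120 minutes after cGAMP alone. C53 will remain thereafter. Controls will receive each compound separately or both at once.

Fitting will proceed only if confocal images establish Golgi arrival and departure, and lyso-pHluorin shows suppressed deacidification at 60–120 minutes. LC3-II and phospho-TBK1 will be assessed at two hours.

We will fit log STING abundance against time, starting at C53 addition in both arms, and take each negative slope as the decay constant. Their difference will be labeled C53-sensitive degradation, as drug effects beyond the pore cannot be excluded.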